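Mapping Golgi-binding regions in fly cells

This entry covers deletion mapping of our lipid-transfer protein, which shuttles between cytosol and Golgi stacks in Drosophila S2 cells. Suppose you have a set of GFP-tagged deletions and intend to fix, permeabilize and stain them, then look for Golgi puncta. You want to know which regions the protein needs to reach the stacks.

The shuttling matters, because processing can misrepresent the balance between bound and free protein. In human HeLa cells, a poorly targeted GBF1 truncation can look normal after fixation and Triton, while fixation sometimes erases the targeting of other truncations. Findings vary among labs, so check in fly cells.

1. Express wild type and deletions at similar, near-endogenous levels, so that abundance does not skew the comparison. Include free GFP to show how much cytosol overlaps the stacks.
2. Image living cells at their culture temperature, since this avoids processing. Record faint cytosol without saturating puncta, because both count.
3. Mask stacks from a separate Golgi marker by one rule, so that the construct cannot define its own target.
4. Subtract background and calculate 100 × summed Golgi signal / summed cell signal. Use 20–30 cells per construct across independent transfections, because cells vary.
5. Before trusting stained coverslips, confirm that these shares survive fixation and permeabilization and that the antibody agrees, since any stage could distort them.

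Assign each region's role from its live share relative to wild type.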